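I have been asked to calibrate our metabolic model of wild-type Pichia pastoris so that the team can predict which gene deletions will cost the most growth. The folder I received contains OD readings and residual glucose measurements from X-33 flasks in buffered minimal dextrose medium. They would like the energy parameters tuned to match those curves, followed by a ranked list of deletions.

Ordinarily I would fit a growth rate and adjust ATP maintenance until the model matched, but here that could disguise a histidine shortage as an energy cost. X-33 is wild type only by label. Its His4 has the C557G defect, and it grows slowly in media like this one. Every deletion prediction would inherit the error, so I need new curves first.

The biggest decision is the strain. The model is meant to be wild type, so I will calibrate on Y-11430 (CBS7435). Even well-fed X-33 has an altered cell wall and over 70 other mutations handed down from GS115.

If the team builds its deletions in X-33, I need that rate too, with filter-sterilized L-histidine in the starter as well as the main flasks. I will use 40 mg/L histidine, 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin, and 100 mM potassium phosphate at pH 6.0.

Is that enough? At 0.5 g of cells per gram of glucose, I expect 2.5 g/L dry weight. At roughly 10–15 mg of histidine per gram, I need 25–38 mg/L, which leaves little margin.

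I will therefore run both strains in replicate at 0, 40 and 80 mg/L, sample every hour, and take µ from the straight portion of ln(OD) versus time. I can settle on a dose once doubling it gains nothing. The ancestor should hardly react, and any gap left between the strains would point to the other mutations.

I have no dependable correction factor for the old curves, but 1 − µ(without)/µ(with) will show the bias under our conditions.

Finally, I will label each rate with its strain and supplement. When simulating supplemented flasks, I will allow histidine uptake, capped at measured consumption or biomass demand. Then I can tune the parameters and rank deletions.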